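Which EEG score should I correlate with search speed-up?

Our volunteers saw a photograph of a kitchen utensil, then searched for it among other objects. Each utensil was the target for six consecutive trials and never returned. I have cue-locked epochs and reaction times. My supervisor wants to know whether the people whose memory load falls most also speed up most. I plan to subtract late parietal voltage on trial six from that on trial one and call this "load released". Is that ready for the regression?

Best answer: Check the predictor first, because it could rank people backwards. Photograph cues can evoke a frontocentral negative slow wave in the window usually assigned to the late positive component (LPC). Voltage rises as it shrinks, so people with the greatest reduction would appear to gain load. Parietal electrodes may also miss it.

Using averaged mastoids and a 200 ms pre-cue baseline, collapse over repetitions, plot Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity supports an LPC. If you find a sustained frontocentral negativity, take each person's signed mean at Cz in that window and calculate:

Change = mean of trials 2–6 − trial 1.

Positive values mean a smaller slow wave. Regress speed-up on this score.

Also score the N2 (Cz, 200–250 ms) and N400 (350–450 ms, sites from the collapsed map). If the late effect shares the N400's topography and repetition pattern, your predictor may reflect familiarity.

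The slow-wave interpretation has limited support, so check that contralateral delay activity also declines before putting "load" in the variable's name.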